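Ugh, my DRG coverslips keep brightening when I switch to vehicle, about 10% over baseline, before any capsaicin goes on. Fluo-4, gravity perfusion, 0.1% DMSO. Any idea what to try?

Most likely the switch itself is changing the flow or bath level. Gravity lines rarely run at the same rate, and a surge can shift focus or mechanically stimulate DRG neurons. DMSO at 0.1% is usually tolerated.

The quickest test is to fill both reservoirs from one bottle of plain buffer and switch between them. If the cells still brighten, it's the perfusion. If they don't, it's the vehicle solution. I'd work through the causes in this order:

- Flow or focus changes tend to affect most cells at once, often with visible movement. Collect each line's output for a minute and adjust reservoir heights until they match, around 1 to 2 ml/min. Clear bubbles, steady the suction and aim the inlet away from the cells.
- A temperature difference affects both Fluo-4 and thermosensitive neurons. Put a probe in the bath during a switch, and if it moves more than about half a degree, let all solutions reach room temperature or use a shared inline heater.
- Capsaicin carryover is likely if only some neurons rise and those later respond to capsaicin. It sticks to plastic, so it can also show up in the plain buffer test. Replace shared tubing, rinse the manifold with ethanol and then buffer, and check for a leaking valve.
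- A solution mismatch is the answer if only vehicle does it. Make everything from the same day's buffer, check the pH, and include 0.1% fresh DMSO throughout, so its concentration never changes.

Look at a cell-free region in your existing movies too. If it brightens along with the cells, subtract background frame by frame and see what remains.

If a small, reproducible bump survives, carry on, since capsaicin responses are usually many times larger. Keep a vehicle step on every coverslip, count responders only when they clearly exceed it (say 30% over baseline), and finish with 50 mM KCl to identify healthy neurons.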